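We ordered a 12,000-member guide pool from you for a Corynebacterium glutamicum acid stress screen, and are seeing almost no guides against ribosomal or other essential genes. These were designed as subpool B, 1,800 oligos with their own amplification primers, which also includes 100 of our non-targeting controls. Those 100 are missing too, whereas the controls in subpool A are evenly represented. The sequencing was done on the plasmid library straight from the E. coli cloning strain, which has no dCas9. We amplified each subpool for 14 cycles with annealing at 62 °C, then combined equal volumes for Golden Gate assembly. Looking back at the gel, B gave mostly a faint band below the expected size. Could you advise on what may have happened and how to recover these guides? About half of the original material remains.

Subpool B most likely failed to amplify, so mixing equal volumes gave an assembly containing almost entirely A. The faint, short band was probably primer dimer. The missing B controls and absence of dCas9 argue against biological selection, and your remaining material should be ample for recovery.

The likeliest cause is that 62 °C is too high for the B primers, followed by an incorrect or degraded primer. B also has less template, at 15% of the pool, and may need two or three extra cycles. A synthesis omission is less likely.

1. Check the B primers against the submitted oligo sequences, including reverse primer orientation, and confirm the Golden Gate sites and overhangs. Order fresh primers.

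2. Run small test reactions across a 52 to 64 °C gradient, using a hot-start high-fidelity polymerase, about 0.1 to 0.5 ng of pool and 20 to 25 cycles. Include A as a positive control and a no-template control. A correct band only at lower temperatures implicates annealing, while success at 62 °C points to the old primers or cycle number.

3. Amplify B from the original pool in several parallel reactions at the best temperature, using your original template amount. Stop before the plateau, typically at 14 to 18 cycles, ideally chosen by qPCR.

4. Purify the product, confirm its size and quantify it by fluorometry. Gel purify if the short band persists.

5. Clone B separately, aiming for at least 180,000 transformants (100 per guide), and sequence it to check representation.

6. Mix it with your existing library at 15:85 by plasmid mass. There is no need to rebuild A.

If B still fails, test its primers on one individually synthesised B oligo. If that amplifies, the pool itself is suspect, so please send us the order number, primer sequences and gel images so we can investigate and discuss resynthesis.

When you move into C. glutamicum, keep dCas9 uninduced during recovery to avoid losing these guides again.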